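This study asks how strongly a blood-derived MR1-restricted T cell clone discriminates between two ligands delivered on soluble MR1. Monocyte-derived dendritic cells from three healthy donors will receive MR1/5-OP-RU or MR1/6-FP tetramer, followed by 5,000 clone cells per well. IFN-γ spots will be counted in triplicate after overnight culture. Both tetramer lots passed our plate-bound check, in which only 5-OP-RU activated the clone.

The 6-FP wells will be analyzed as a dose-response curve in their own right. Their plate-bound result cannot validate them here, because dendritic cells take up the reagent, and high doses can then activate a clone. Treating the control as flat would exaggerate discrimination. This behavior is known from only one clone and is unexplained, so its onset and size will be measured for each donor.

Both tetramers will span 0.01 pM to 10 nM in matched tenfold steps. At each step, 6-FP counts will be compared with reagent-free cocultures, which define background. Discrimination will be reported at a dose that leaves 6-FP at background and gives a clear, submaximal 5-OP-RU response.

Agonist counts will be fitted to bottom + (top − bottom)/(1 + (EC50/dose)^h), with slope h and half-maximal dose EC50. A control that rises without a plateau will be summarized by the dose at which it departs from background. Any such rise will prompt a plate-bound repeat, wells omitting dendritic cells, and anti-MR1 versus isotype treatment across doses.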